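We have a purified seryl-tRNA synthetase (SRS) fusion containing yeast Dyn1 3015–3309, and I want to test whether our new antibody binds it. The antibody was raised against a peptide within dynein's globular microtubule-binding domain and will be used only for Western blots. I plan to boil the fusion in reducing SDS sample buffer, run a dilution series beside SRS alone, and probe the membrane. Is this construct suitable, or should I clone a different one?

Your construct is suitable, and you can run the blot as planned.

Those boundaries matter when an experiment needs the folded domain in its strong microtubule-binding state. In a 3015–3309 fusion, the alignment of the stalk helices favors weak binding, which can partly hide an interaction with a partner that prefers the strong state. That kind of work calls for grafting 3097–3220 onto SRS's own coiled coil, or for a cross-linked 3019–3309 fusion.

You are boiling the protein in SDS, which destroys the helix alignment before the antibody ever meets it. What counts is whether the peptide is present, and all of these constructs contain the entire globular domain. Recloning would give you the same epitope.

Load your dilutions with comparable molar amounts of SRS alone, transfer, and probe. Look for a band at the fusion's expected size that fades with dilution, with no corresponding signal from SRS. If you later blot yeast extracts, include a dyn1 deletion strain as the usual specificity control.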